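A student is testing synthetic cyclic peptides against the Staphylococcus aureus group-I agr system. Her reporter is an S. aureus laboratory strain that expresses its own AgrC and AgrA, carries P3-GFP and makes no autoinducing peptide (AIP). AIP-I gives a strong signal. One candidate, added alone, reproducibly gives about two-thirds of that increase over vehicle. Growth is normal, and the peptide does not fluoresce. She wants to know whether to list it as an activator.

**1. When would such a rise be misleading?**

It can mislead when AgrC and AgrA have been moved into Bacillus subtilis. There, some peptides that inhibit natively raise the signal alone, and basal AgrA activity can compress the response to about twofold.

**2. Does that concern apply here?**

It does not. Her cells are S. aureus, so she has measured the receptor in its own species.

**3. What should she report?**

She should list the peptide as an activator, giving about two-thirds of the AIP-I response at the concentration tested.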